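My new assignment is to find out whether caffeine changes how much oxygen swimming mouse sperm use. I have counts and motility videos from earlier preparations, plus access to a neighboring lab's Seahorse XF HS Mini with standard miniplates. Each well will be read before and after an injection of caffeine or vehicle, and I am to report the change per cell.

Tethering would restrict the swimming I care about, so I will leave them suspended. Only about 1% will be under the probe, making a million too few. I will start at 8 × 10⁶ per 200 µl, where mixing restores oxygen between readings on the XFp. On this model, I must confirm the chamber volume, titrate the load and check that rebound myself.

Afterward I will count each mixed well and divide rates by (sperm per µl × chamber volume), correcting the baseline concentration for the injection's dilution.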